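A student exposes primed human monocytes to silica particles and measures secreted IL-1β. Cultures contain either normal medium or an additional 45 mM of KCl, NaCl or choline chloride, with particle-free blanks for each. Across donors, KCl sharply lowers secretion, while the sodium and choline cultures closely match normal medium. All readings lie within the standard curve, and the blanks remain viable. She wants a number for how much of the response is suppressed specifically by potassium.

Start with how a reading arises. After blank subtraction and scaling normal medium to 100, a salt supplying added cation at concentration c leaves a response

R = B + (100 − B)/(1 + (c/IC50)^h).

Here B is the floor, h is the steepness, and IC50 is the concentration giving half the maximal inhibition.

If c lies well above the IC50s of both KCl and a control, both fractions shrink toward zero. With similar floors, the readings then converge however much the potencies differ. This can happen in amoebic killing assays, where sodium and choline salts protect in their own right. Recovering selectivity then requires full titrations, IC50 ratios and a second potassium salt.

In these monocytes, however, both controls remain at about 100. Neither inhibits at 45 mM, so there is no shared suppression to compress the difference. The ordinary single-dose calculation holds:

Potassium-specific suppression (%) = 100 × (1 − R_KCl/R_control).

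She should calculate this for each donor against each control and report the means with confidence intervals. The result describes selective inhibition at 45 mM, and she needs no titration to state it.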